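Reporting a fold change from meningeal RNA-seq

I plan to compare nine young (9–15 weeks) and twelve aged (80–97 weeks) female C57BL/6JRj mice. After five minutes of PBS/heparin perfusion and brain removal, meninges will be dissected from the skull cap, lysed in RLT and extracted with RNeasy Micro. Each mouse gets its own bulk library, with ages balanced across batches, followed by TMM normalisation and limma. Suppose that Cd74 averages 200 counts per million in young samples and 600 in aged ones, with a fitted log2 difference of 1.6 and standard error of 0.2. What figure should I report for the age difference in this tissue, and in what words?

I'll start with whether the numbers agree. The ratio of 600 to 200 is 3, and 2 raised to 1.6 is 3.03. With roughly 19 degrees of freedom, the 95% interval is about 1.6 ± 0.42 on the log2 scale, or 2.3- to 4.0-fold. Cd74 is well expressed, and TMM guards against a few abundant transcripts distorting the scale.

I do wonder whether I would recover the same layers at both ages, since old dura may adhere differently to bone. Skull-cap preparations are predominantly dura with some arachnoid, while the pia largely leaves with the brain. For dilution alone to produce this result, roughly two-thirds of the young RNA would have to come from Cd74-poor tissue that was missing from the aged samples. That would be a gross, consistent difference in dissection, whereas I would expect modest variation in attached arachnoid. Even an extra 10–20% of Cd74-free RNA in the young samples would leave a ratio of about 2.4–2.7. I see no reason to discount the estimate on that basis.

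I also need to think about what the count represents. Cd74 is expressed by B cells, dendritic cells and MHC class II-positive macrophages, so it could rise through more such cells, more transcript per cell, or both. That could account for much of the increase, but either route is a real age difference in the tissue. It only limits my wording, since I cannot claim threefold induction within cells.

I would report threefold, in these words: "In bulk RNA from skull-cap (predominantly dural) meninges of female C57BL/6JRj mice, normalised Cd74 transcript abundance was 3.0-fold as high in aged animals (80–97 weeks, n = 12) as in young animals (9–15 weeks, n = 9; log2 fold change 1.6, SE 0.2; approximate 95% CI 2.3- to 4.0-fold)." I would add limma's adjusted p-value alongside it.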